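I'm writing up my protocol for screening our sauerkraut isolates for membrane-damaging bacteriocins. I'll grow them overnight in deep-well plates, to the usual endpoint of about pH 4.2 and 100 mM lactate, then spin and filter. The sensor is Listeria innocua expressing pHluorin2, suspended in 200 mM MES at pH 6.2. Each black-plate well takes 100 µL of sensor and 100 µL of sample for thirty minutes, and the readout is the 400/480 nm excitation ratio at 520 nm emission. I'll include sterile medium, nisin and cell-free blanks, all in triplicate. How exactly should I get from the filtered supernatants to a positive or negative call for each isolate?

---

Filtering removes the producers, but their acid travels into the well with any bacteriocin. After mixing, you have 50 mM lactate and 100 mM MES. About a third of the lactate arrives protonated, enough to pull the pH to around 5.9, or lower if your medium contains acetate, as MRS does.

That modest shift might seem tolerable, but the acid doesn't stay outside. Its uncharged form crosses intact membranes and releases protons in the more alkaline cytoplasm, where MES cannot help. Only about one percent is uncharged at that pH, yet the external pool continually replenishes it. Holding the interior one unit above the outside would imply roughly 500 mM internal lactate at equilibrium. I therefore think it likely that the ratio will fall without any pores forming, making ordinary acid producers look positive against sterile medium. Nisin and cell-free blanks would not expose this, and adjusting to pH 6.2 would only reduce it.

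So I would make two changes. First, bring each filtrate to pH 6.2 with concentrated NaOH, keeping dilution small and equal. Second, make your reference the spent medium of a known nonproducer with matching lactate, adjusted identically, and run it both alone and with a saturating dose of nisin.

Mix and incubate for thirty minutes as planned. Subtract the corresponding cell-free blank at each excitation wavelength, then calculate 400/480 and average the triplicates. Score each isolate as the nonproducer ratio minus its ratio, divided by the nonproducer ratio minus the nisin ratio. If those controls overlap, lactate has consumed the assay window and the plate cannot be called.

Otherwise, call an isolate positive when its drop exceeds three standard deviations of the nonproducer wells and a preset score, for which 0.3 is a reasonable starting choice. Call the rest negative under these conditions, and describe positives as presumptive producers of membrane-damaging activity.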